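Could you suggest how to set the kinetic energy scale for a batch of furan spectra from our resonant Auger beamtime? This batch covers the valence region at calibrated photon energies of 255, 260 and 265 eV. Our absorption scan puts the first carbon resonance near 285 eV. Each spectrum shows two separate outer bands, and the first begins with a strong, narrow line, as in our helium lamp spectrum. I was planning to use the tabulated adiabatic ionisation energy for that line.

Go ahead with that line. An origin becomes a doubtful reference on resonance, where nuclear motion in the core-excited state can reshape the band until the origin cannot be identified. You would then calibrate on whichever band changed least. Your photon energies lie at least 20 eV below the first carbon resonance, so this batch is ordinary direct photoionisation and the origin is plainly recognisable. Measure its position in each spectrum, calculate Δ = (hν − adiabatic ionisation energy) − measured kinetic energy, and add Δ to that spectrum's axis.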